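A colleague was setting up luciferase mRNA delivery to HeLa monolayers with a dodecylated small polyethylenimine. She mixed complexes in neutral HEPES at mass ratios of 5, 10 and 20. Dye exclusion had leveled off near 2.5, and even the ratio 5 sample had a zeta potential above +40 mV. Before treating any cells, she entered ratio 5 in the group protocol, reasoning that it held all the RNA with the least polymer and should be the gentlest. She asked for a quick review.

Her prediction needs a diameter to support it. With lipid-modified polycations, enough polymer to bind RNA may be too little to keep the particles apart, even at that charge. Ratio 5 could be the most toxic of her three conditions and also the brightest, probably because aggregates sink onto the monolayer and raise the delivered dose.

She should measure all three by dynamic light scattering after her usual incubation, in buffer and in medium, and then compare viability at equal RNA dose. If ratio 5 is micron-sized, she should remake it at about pH 5.4 with identical amounts of polymer and RNA, alongside buffer-only and polymer-only controls. Should the particles shrink and the cells recover, polymer quantity alone cannot explain the damage. Aggregation would be implicated, although pH can affect other properties too.

For routine use, she should pick among the dispersed, well-tolerated ratios, trying more polymer before acidic mixing, which may cost activity. This behavior has not been widely mapped across carriers, so her own sizing must set the cutoff.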